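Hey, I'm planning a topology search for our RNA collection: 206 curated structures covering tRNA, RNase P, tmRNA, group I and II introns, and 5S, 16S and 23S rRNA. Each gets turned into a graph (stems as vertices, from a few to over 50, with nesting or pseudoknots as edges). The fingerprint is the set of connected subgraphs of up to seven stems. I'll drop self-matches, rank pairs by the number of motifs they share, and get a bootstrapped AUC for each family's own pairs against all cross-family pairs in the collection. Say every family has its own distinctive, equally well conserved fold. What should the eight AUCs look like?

A pair can never share more motifs than its smaller member contains, and the number of motifs climbs steeply with stem count. A four-stem tRNA has only a handful of distinct connected subgraphs, whereas an rRNA with 50 stems could have, roughly, hundreds or thousands. Large RNAs also contain most of the common small arrangements simply because they have so many stems to combine.

That makes me ask whether your ranking measures fold or size. Size would be harmless if the families were similarly large or the score corrected for it, but neither is true here. Two identical tRNA graphs will share their handful of motifs, while an unrelated 16S and 23S pair will share far more. Each AUC is the probability that a family's own pair outranks a cross-family pair, so those reversals go straight into your result.

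I'd therefore expect the eight AUCs to rise broadly with size, even with equally conserved folds. The 23S and 16S families should be near 1. RNase P, tmRNA and the introns should be intermediate to high, depending on their stem counts. tRNA and 5S should be lowest, and could be near or below 0.5. The exact values depend on the collection's makeup, because the more cross-family pairs involve two large RNAs, the worse the small families will look. Bootstrapping will only put intervals around that bias.

I'd score by intersection over union instead, so that two identical tRNAs get 1 and a tRNA against an rRNA gets nearly 0. That score still favours pairs of similar size, so also run a baseline using only the difference in stem count, and compare against size-matched cross-family pairs wherever families overlap. Beating that baseline is what would show that the fingerprints recognise topology.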